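A hasty reader, seeing stimulated macrophages release plenty of cholesterol into mouse serum, would credit much of it to the transporter ABCA1. That expectation comes from human serum. In mouse serum its share is small, possibly because its preferred acceptor is scarcer. A familiar way of interpreting a total can bring the old material's proportions with it.

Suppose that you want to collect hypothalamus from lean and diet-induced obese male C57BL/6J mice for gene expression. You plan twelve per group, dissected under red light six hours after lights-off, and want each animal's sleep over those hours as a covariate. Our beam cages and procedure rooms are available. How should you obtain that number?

You need one measurement to mean the same thing in two kinds of subject. A shortcut established in only one kind is liable to give the other the first one's values. The convenient choice here, calling 40 seconds without a beam break sleep, comes from lean mice, as the transporter's expected share came from humans. Obese mice could be assigned lean-looking sleep, and you would then attribute sleep-related expression changes to obesity itself, believing that you had adjusted for them.

Please book EEG/EMG. Beam scoring can lose the surplus sleep of obese mice, much of which falls in the dark phase you are sampling. Why is uncertain, and resetting the cutoff to 20, 30 or 50 seconds doesn't solve it. Raw counts are no substitute, because diet can change sleep without a comparable change in movement. Check that the recording setup preserves weight gain, use each mouse's EEG-scored minutes as the sleep covariate, and enter any beam counts separately as locomotor activity.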